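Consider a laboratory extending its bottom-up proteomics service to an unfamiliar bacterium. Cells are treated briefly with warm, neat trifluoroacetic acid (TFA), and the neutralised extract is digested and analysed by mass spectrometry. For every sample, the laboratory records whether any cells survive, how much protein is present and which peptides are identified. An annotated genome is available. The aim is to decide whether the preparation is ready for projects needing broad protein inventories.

Let a(i) be the mass of protein i in the cells, and r(i) the fraction recovered as usable peptides. At a fixed injection load, its share of the sample is approximately a(i)r(i) / Σa(j)r(j). Its peptides are identified only if that share gives enough signal.

Depth thus depends on thousands of separate recoveries. A protein assay gives one total, dominated by abundant proteins, so many scarce proteins can fall below detection while it barely moves. Survival says even less, since a cell can die without releasing its contents. Recovery also depends on the organism. It follows that lysis must be judged by peptide identifications in the species concerned.

1. Split one culture into six portions of about 2 OD units, which holds a(i) constant.
2. Give three portions 50 µL of TFA for 5 minutes at 55 °C, followed by 450 µL of 2 M Tris base.
3. Heat the others in 500 µL of 2% SDS for 10 minutes at 95 °C. Bead-beat with 0.1 mm silica at 6.5 m/s, three times for 45 seconds, with 90-second rests. Clarify for 5 minutes at 10,000 × g, and verify inactivation separately.
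4. Capture 20 µg of each extract on 150 µg of SP3 beads in 70% ethanol. Apply three 80% ethanol washes and one acetonitrile wash. Reduce, alkylate and digest overnight with 1:50 trypsin at 37 °C.
5. Hold peptide load and acquisition constant. Disable match-between-runs, because transferred identifications obscure differences in recovery.
6. Compare fully cleaved peptides, quantitative precision and coverage, where coverage = proteins with at least two peptides / protein-coding genes.

Coverage of 35–55% is common in single runs, but accept TFA on whether it matches its paired reference. Expect it to do so for *Escherichia coli* or *Bacillus*. For *Staphylococcus aureus*, expect roughly a third as many peptides and default to bead-beating. That figure has limited support, and incomplete wall disruption remains an unproven explanation, so let your own comparison decide.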